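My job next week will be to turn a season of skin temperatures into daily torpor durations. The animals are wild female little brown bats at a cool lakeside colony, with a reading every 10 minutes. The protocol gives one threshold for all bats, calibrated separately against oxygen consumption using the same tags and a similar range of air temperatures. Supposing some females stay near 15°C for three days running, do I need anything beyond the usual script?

Days of cold skin make me think of sinking cutoffs. In wild females of this species at a cool site, long cold spells pull down a cutoff based on the bat's own most common or departure reading, so cold time passes as normal. But my threshold comes from a separate metabolic calibration. Nothing in these field traces can move it, and three days at 15°C will simply fall below it. I will run the usual script with the protocol's threshold and total each bat's daily hours.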